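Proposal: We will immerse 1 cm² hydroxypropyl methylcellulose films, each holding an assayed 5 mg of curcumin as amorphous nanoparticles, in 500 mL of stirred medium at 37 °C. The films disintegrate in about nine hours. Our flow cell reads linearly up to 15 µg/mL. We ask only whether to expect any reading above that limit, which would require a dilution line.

Review: A heavy load of poorly soluble material invites caution, because concentrating such material can make less of it available. In a slowly disintegrating gel like this one, increasing the nanoparticle loading can reduce even the total mass released, probably because drug precipitates before it escapes. That may well happen here, and would call for a faster-disintegrating matrix if the aim were delivery.

To mislead us, however, the effect needs a decision that relies on some minimum release. This decision relies on the maximum. Complete release of 5 mg into 500 mL gives 10 µg/mL, and any drug retained in the film only lowers that figure. Expect every concentration to stay below the 15 µg/mL limit, and proceed as proposed without a dilution line.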